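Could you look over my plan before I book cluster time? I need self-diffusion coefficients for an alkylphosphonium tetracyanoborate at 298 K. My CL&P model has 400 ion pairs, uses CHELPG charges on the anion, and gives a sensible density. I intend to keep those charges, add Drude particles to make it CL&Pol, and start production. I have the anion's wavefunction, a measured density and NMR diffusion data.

Replace the anion charges first. Once polarized, CHELPG tetracyanoborate can aggregate, slowing both ions roughly four- to sevenfold, however sensible the nonpolarizable run looked.

Compute atomic dipole moment corrected Hirshfeld (ADCH) charges from your wavefunction in Multiwfn. Average equivalent atoms, keep the total at −1, and enter them before adding Drudes. Scale Lennard-Jones well depths for cation–anion pairs only, since scaling like-ion pairs too can make diffusion ten to twenty times too fast.

The evidence is narrow, so check anion–anion contacts, density and diffusion before production.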